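A hasty reader would call a new vaccine inferior if its rabbit antibodies inhibited parasites less potently than archived ones. Yet potency can differ between cohorts given an identical vaccine, for unknown reasons, and reassaying the archive cannot reveal this.

Similarly, fluorescent signals of fusion between two vesicle populations can repeat well, yet weaken when the populations exchange probes, possibly because dye moves without fusion. In each case, repetition leaves an influential choice untouched.

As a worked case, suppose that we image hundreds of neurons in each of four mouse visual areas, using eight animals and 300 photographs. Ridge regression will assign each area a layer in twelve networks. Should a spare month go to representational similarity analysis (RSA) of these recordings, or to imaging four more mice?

Regression corresponds to the single cohort or probe arrangement, and extra mice would inherit it. It can ignore network features that neurons lack, while RSA penalises them, so regression's intervals may overstate our certainty. Unlike the vaccine problem, this needs no fresh animals.

Choose RSA. In human auditory fMRI, highly reproducible layers change substantially with the metric; in mice, that remains a suspicion to test. Correlate the two metrics' layer depths across all network-area pairs, then correlate each metric with itself between halves of the animals. If each agrees with itself much better than with the other, report only their shared findings, perhaps just the order of the areas.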